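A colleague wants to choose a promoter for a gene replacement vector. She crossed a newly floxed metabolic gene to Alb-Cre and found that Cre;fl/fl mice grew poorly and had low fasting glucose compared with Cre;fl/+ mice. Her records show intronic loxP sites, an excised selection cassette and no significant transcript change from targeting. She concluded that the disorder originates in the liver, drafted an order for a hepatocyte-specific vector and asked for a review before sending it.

Ordering now could aim the treatment at the wrong organ. The sick mice have two modified copies in muscle, kidney and everywhere else, so this cross cannot separate liver deletion from an inherited defect throughout the body. Her records do not settle the matter, because an intronic insertion can leave measurable RNA while almost eliminating protein.

She should breed fl/fl mice without Cre and measure growth, fasting glucose and the gene's protein in liver, alongside age-matched wild types and her two existing groups. She should also check that Cre-free heterozygote intercrosses yield about one quarter homozygotes, and look for known null traits outside the liver.

Normal protein and physiology without Cre would justify her promoter choice, once a reporter confirms where the driver acts. An intermediate defect would mean that only the worsening with Cre can be credited to local deletion. Equally sick animals would indicate a constitutive hypomorph with an unknown site of action. The liver vector could then serve as a rescue experiment to test her hypothesis.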